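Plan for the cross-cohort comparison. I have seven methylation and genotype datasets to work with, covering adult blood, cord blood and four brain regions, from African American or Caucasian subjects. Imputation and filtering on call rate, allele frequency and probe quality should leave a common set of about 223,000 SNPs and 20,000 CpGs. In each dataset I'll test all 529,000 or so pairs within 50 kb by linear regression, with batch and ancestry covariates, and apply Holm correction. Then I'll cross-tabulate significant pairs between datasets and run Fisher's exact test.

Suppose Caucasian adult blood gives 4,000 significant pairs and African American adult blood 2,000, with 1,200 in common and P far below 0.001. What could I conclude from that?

Let's start with chance: 4,000 times 2,000 divided by 529,000 gives about 15 shared pairs. We have 1,200, roughly 80 times that.

Fisher's test was built for independent observations, such as separate individuals. Our pairs lack that property, because linked SNPs can report one signal repeatedly, so the P value is overstated. Could that explain the overlap? If we assume roughly ten pairs per signal, we have 120 shared signals against 1.5 expected. Even at fifty, we have 24 against 0.3. Uneven block sizes could trim the enrichment, but the overlap would have to collapse to a handful of loci to lose it. That is implausible with 50 kb windows averaging 26 SNPs per CpG, and counting distinct loci will show it.

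We might also mistake unshared pairs for ancestry-specific biology. Differences in power, allele frequency and linkage can easily leave many real effects below Holm's threshold in one cohort.

So we can conclude that blood mQTLs are shared between these cohorts far beyond chance: 60% of the African American pairs and 30% of the Caucasian pairs appear in both. We should describe these as 1,200 pairs representing fewer independent signals, without calling the remainder ancestry-specific.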